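The ultraviolet trace drops for a few minutes, and then it climbs. You are watching a nitric oxide donor, S-nitrosoglutathione, break down with a thiol and plenty of selenite. The donor is gone, but later products absorb at its wavelength, so a late reading tells you that much of it survives.

Now picture bacteria in a brown liquor made from wood. As they multiply they cloud it, but they can also lighten its colour. The photometer adds the two changes together, and growth reads low. In both cases, something besides the target occupies the channel, and its contribution won't hold still.

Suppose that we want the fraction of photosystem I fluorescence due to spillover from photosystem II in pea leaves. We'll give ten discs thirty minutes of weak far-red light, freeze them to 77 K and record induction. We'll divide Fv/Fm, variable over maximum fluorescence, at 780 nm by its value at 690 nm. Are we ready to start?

We too are trusting one wavelength in a mixture, and will count whatever turns up there. PSI is our donor, or our bacteria. Direct PSII emission is our late product, or our brown liquor, although its share shifts along the spectrum as well as in time. With an Fv/Fm of about 0.8 against PSI's 0.2, it makes spillover look too large. And we can't spin it away as we might separate cells from broth.

Here is what you couldn't have guessed. In frozen leaves, PSII emission declines so slowly that the PSI band dies away beneath it. Fv/Fm falls until about 750 nm and then rises, so 780 is a poor choice.

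Before starting, then, measure Fv/Fm at 690 and every 10 nm from 730 to 780, on fresh, matched discs. Put your PSI channel at the bottom of the trough. Even there you have some PSII light, so record the Fm spectrum, use it to fit the trough with a sloping PSII tail, and correct for the share that the fit returns.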